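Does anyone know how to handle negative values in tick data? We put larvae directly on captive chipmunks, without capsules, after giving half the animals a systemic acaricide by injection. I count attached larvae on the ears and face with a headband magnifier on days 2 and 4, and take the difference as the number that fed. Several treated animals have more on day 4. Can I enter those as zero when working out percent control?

No, because those zeros would claim that nothing fed, which you have not observed. A rising count shows that larvae are arriving or coming into view, and they can conceal others that filled up and left. Your magnifier also misses feeders in the fur while picking up dead larvae that remain attached. The drug will tend to look better than it is. Counting only swelling larvae will not rescue the calculation, since some die and shrivel where they sit.

Describe this run as attachment data only. Then repeat it with equal infestations, housing each chipmunk in a wire cage above its own water pan. Pick out the fully fed larvae morning and evening, starting on infestation day and continuing for four days or until feeding ends. Percent control is 100 × (control mean − treated mean) / control mean, using those recoveries per animal.

Rear each animal's catch for about eight weeks and apply the same formula to the nymphs. Also state how many chipmunks produced any fed larvae, since one faulty injection could explain them all.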